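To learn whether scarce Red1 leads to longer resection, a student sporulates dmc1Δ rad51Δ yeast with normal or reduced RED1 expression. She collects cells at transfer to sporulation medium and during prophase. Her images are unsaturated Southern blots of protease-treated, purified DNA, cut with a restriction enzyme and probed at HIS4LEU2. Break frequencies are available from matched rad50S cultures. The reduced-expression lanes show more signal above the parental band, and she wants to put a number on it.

Resection removes one strand from a broken end, initially making the fragment run faster. Once it passes a restriction site, that site becomes single-stranded and resists cutting. The fragment then extends to a more distant site and can migrate above the parental band.

Call the background-subtracted intensity of those upper bands U and that of the entire lane L. Both scale with loading, so U/L cancels loading differences. Removing the contribution present before meiosis gives:

H(t) = U(t)/L(t) − U(0)/L(0).

Extra signal in low-Red1 cells would be suspect if it came from Rfa2-stained spreads. There, RPA clumps in DAPI-poor regions add brightness even without resection and need separate scoring. This student's signal comes from a probe hybridized to purified DNA, so RPA clumps contribute nothing and no correction is needed.

She should calculate H at matched times and compare the strains as usual, alongside their break frequencies. If H is higher with reduced Red1 while breaks are equally or less frequent, a larger share of ends has been resected past the site.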